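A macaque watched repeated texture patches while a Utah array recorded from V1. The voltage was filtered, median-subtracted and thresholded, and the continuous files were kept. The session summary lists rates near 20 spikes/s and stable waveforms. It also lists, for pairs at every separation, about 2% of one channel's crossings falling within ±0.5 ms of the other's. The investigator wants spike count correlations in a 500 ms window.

Threshold crossings arise when either a nearby spike or a background fluctuation carries the voltage past a set level. Write two channels' counts as N₁ = S₁ + A and N₂ = S₂ + A, where S counts spikes and A counts independent background events that trigger both electrodes.

For Poisson-like counts with mean m and artifact fraction c, A has variance cm, and the spikes contribute covariance (1 − c)m × r_true. Dividing their sum by the total variance m gives r_observed ≈ c + (1 − c)r_true. When c is appreciable, the remedy is to whiten across channels before detection, using a spike-free covariance.

Events in A are simultaneous, however, so they must raise coincidences above chance. Here chance is 20 spikes/s × 1 ms = 2%, which is what the summary lists. Thus c is negligible, and whitening would add little.

Use the existing crossings. Count them in each 500 ms window, z-score within each texture, and calculate each pair's Pearson correlation across trials. Check for slow drift as usual, and report the values as multiunit correlations.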